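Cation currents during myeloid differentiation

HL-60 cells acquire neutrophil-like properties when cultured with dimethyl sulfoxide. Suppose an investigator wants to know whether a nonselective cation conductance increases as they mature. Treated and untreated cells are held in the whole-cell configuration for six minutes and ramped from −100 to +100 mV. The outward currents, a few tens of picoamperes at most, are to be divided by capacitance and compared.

The customary preparation replaces chloride with gluconate, makes the bath slightly hypertonic and omits anion channel blockers for fear of side effects. In neutrophils, these precautions fall short. Dialysis itself activates the LRRC8A-dependent "swelling-activated" anion current, and gluconate is about one sixth as permeant as chloride. Its entry registers as outward current, so an apparent difference in cation conductance may be anionic.

Retain the gluconate, but include 100 µM NPPB in every bath, having first tested it on the cation current. Hold pipette ionic strength near 150 mM, since lowering it strengthens activation. Alternatively, use amphotericin perforated patch, which leaves the anion current essentially absent in neutrophils. That configuration cannot deliver chelators or messengers, and the NADPH oxidase may activate spontaneously.

Support for NPPB in gluconate is qualitative, and HL-60 cells may differ from primary cells. At each stage of maturation, therefore, follow pilot cells for six minutes and then exchange bath gluconate for chloride, matching free divalents and correcting junction potentials. A rise in outward current reveals incomplete block.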